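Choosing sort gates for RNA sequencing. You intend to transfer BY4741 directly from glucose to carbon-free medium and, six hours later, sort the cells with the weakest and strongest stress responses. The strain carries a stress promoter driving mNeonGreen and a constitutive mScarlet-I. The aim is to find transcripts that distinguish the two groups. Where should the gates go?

Avoid gating on green/red. This transfer makes mNeonGreen weak and irregular regardless of promoter activity, while mScarlet-I lasts. The low gate would collect cells that merely lost green signal, and your gene list would inherit that mistake.

Move the stress promoter onto mScarlet-I and retest it with a known inducer. Confirm in a shifted constitutive control that red still scales with size. Size correction has seen practical use, although whether it is more accurate than the ratio is unmeasured. Set both gates on single-cell red fluorescence height divided by forward-scatter height.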